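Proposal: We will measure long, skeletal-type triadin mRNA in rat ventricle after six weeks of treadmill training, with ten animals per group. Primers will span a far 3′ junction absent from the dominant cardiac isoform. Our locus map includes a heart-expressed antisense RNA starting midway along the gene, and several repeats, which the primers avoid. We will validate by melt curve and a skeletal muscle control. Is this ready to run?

Review: The assay earns its claim to specificity in one tissue and is then used in another. A new setting can contain other bearers of the identifying feature, and they all get booked as the target. When rat fat stromal cells are converted into myelin-forming cells, for example, standard markers overstate success because the starting cells already express several.

Here I would look at the antisense promoter. Its counterpart in mouse heart also drives a sense RNA, which splices an unannotated first exon onto the remaining triadin exons and gives an identical distal amplicon. For rat this is only a suspicion, but neither proposed control would expose it. If it holds, you will overstate the baseline and understate any induction of the long mRNA.

Please revise before running. Move the forward primer upstream of the internal promoter, and amplify across a splice junction that the cardiac isoform lacks. Pilot this pair beside the distal one, calibrating both to skeletal muscle. For each, calculate Q = E^(Cq of calibrator − Cq of sample), where E is the amplification factor per cycle. A distal Q far above the upstream Q would suggest internal initiation, which you should confirm by 5′ RACE. Use the upstream pair for the training comparison.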